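This method is for screening NMDA lesions in rats and measuring their final size. Histology alone reveals failed infusions only after the experiment, whereas in the midline thalamus, a 7 T scan separates successes from failures one hour after surgery. However, the bright region averages about five times the final lesion volume, varying too widely for any single correction. Tracing cresyl violet at low magnification gives only about half the volume found with the neuronal marker NeuN, and its estimates are smaller after months than after two weeks.

The bright signal comes from NMDA acting on the tissue, and vehicle leaves only a trace. It reflects transient oedema, which can extend into tissue that survives. Lesion borders look more diffuse with cresyl violet. It may read smaller because it also stains glia, or NeuN may overstate damage if surviving neurons lose the antigen.

Scan one hour after surgery with a T2-weighted sequence. One workable choice is turbo-RARE with TR 2000 ms, effective TE 48 ms and 0.3 mm slices. Outline the bright region and multiply the summed areas by slice spacing. Treat a small or absent signal as a probable failure. After three 0.1 µl infusions of 0.12 M NMDA, expect roughly 6 mm³ or more from successes and under 2.5 mm³ from failures, as guides rather than validated cutoffs.

Measure the final lesion with NeuN. One way is to incubate blocked 40 µm sections in mouse anti-NeuN (1:2000, 18 hours, room temperature), then biotinylated secondary antibody (1:500, one hour), before peroxidase detection. Outline the NeuN-free zone on every fourth section and multiply the summed areas by 0.16 mm. Sample more densely if the coefficient of error exceeds 7%.

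These figures apply to this dose and target in adult males under pentobarbital, and the signal can appear later in other setups. Results differ between labs, so check yours by scanning your first few NMDA and vehicle rats at one and 24 hours, then tracing adjacent NeuN and cresyl violet sections blind. Confirm neuronal loss at high magnification where the stains disagree, and test your scan cutoff in new rats.

Cresyl violet is adequate where the stains agree at your survival time, and histology alone is the right choice if neither scan distinguishes lesioned from unlesioned rats. With other targets, doses or scanners, use NeuN anyway, but complete the check before excluding animals by scan. By default, screen at one hour and report lesion size from NeuN.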